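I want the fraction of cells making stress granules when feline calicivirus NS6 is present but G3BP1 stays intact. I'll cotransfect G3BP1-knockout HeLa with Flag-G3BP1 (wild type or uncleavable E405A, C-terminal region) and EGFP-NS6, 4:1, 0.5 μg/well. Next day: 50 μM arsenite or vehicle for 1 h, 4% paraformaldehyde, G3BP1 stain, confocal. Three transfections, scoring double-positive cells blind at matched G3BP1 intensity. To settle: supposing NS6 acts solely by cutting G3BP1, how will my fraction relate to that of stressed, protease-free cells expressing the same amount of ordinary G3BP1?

Let's draw the two cells we're comparing. One has Flag-E405A plus NS6, and the other has ordinary G3BP1 without protease. If NS6 acts only by cutting G3BP1, and E405A prevents that, both contain the same amount of full-length scaffold. What else differs?

We have a tag and a substitution, either of which might impair assembly. But G3BP1 generally tolerates tags much larger than Flag. E405A lies in the RNA-binding end of the protein, yet it removes just one acidic side chain and leaves the dimerisation domain and RGG tail intact. It would have to shift the assembly threshold appreciably to change our fraction, which is unlikely.

Then we have expression and stress level. Arsenite at 50 μM may be submaximal, and excess G3BP1 can nucleate granules by itself, so abundance matters. Here, though, we match intensity between two full-length proteins, so the stain should represent comparable amounts of working scaffold. That wouldn't hold for wild type plus NS6, where fragments may also stain. Vehicle wells reveal spontaneous granules, and any G3BP2 contribution is shared in the same knockout background.

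So we expect the E405A plus NS6 fraction to be about equal to that of stressed, protease-free cells with the same amount of ordinary G3BP1, while wild type plus NS6 should be lower. To measure that reference directly, we cotransfect wild-type G3BP1 with EGFP alone at the same ratio. A matching E405A plus EGFP well would confirm that the substitution is neutral.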